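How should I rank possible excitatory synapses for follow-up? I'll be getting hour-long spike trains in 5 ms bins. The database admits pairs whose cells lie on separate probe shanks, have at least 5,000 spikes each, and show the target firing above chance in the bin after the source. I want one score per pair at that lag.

Best answer: People often fret about one electrode missing overlapping spikes, but separate shanks take care of that. I'd ask instead whether anything irrelevant can boost the score, because it then gets mistaken for the effect you want. In brain MRI, for example, differences in myelin can distort an effect being related to fibre spread.

The standard choice, lagged mutual information, also rewards spikes that predict silence. Across unselected pairs, that can push unconnected, anticorrelated cells to the top, which is why one splits them by sign. This requires negative pairs, though, and your database admits only those positively correlated at the very lag you'll score.

So binarize the trains, calculate next-bin mutual information, apply your normal background correction, and follow up candidates from the top down.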